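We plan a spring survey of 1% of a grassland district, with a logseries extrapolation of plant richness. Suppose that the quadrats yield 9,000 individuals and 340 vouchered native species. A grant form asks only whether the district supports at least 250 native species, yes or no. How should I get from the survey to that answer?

Inferring a whole from a sliver usually calls for care, since error formulas built for direct counts overlook how much remains unexamined. For richness, Fisher's variance stalls near α ln 2, where α is the diversity parameter. When you extrapolate from 1%, the real standard error is three to five times what it suggests, which could reverse a close decision.

To affect your decision, though, the uncertainty would have to reach below 250. With 340 species vouchered inside the district, it can't. All the doubt concerns how many additional species grow there, and that number cannot be negative.

Run your extrapolation as usual. Even a badly understated error bar would leave this answer unchanged, so the form needs no extra variance calculation. Answer yes, and cite the voucher list.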